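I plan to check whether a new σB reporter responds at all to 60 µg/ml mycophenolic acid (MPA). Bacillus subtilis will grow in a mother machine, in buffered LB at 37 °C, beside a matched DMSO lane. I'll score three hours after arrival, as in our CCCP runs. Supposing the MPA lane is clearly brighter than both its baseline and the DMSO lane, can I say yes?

Best answer: Solvent or illumination effects would be the common objection, but your matched lane covers both. The borrowed endpoint also catches the eye, because slow effects measured early can seem absent. Ceramic bone scaffolds, for instance, can pass a brief red-cell test yet burst the cells over a day.

That error shrinks a signal, so it misleads when you interpret a negative or need the full amplitude. You would have a positive answer to a yes-or-no question, which further brightening could not overturn.

Your reading will indeed be partial. Whereas 40 µM CCCP reaches half-maximum in about 20 minutes and is transient, MPA takes about 190 minutes and stays high, which is why priming experiments wait hours for its plateau. You don't need that plateau. Score at three hours, subtract baseline, compare with DMSO, and report that the reporter responds.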